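Does having a molecule in a cell mean having it in the right place?

In isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably because insertion needs a proton gradient generated by light. An observer records the wrong destination.

Macrophages can be rich in the channel CALHM6, yet show no ATP release through it when calcium is withdrawn, a treatment that opens a related channel. It probably remains inside the cell until activation brings it to the surface.

Both cases mislead anyone who takes presence as proof of position.

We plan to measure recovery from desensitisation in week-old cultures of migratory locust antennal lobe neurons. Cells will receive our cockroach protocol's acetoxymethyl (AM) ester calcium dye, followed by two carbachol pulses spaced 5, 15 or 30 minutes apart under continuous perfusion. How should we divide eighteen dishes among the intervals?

The schedule depends on a reporter staying where it works, and any that leaves will take its signal with it.

| Component | Working site | Unproductive site | False reading |
|---|---|---|---|
| Leaf protein | Internal membranes | Chloroplast fluid | Soluble protein |
| CALHM6 | Cell surface | Probably cell interior | Inactive channel |
| Dye | Cytosol | Internal compartments or bath | Poor recovery |

Locust neurons in culture quickly trap and export several common AM dyes, so second pulses could look small even after full recovery. Light or activation probably moves the two proteins onward, but here the remedy is a different molecule.

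Reserve six dishes to validate Cal-520 AM, which loads these cells well. Use 8 µM for 90 minutes at 30 °C. Give three dishes 5 µM calcimycin, an ionophore that bypasses receptors, at the start, and three at the latest second-pulse time. If responses are strong and similar, assign four dishes per interval. If late ones are weaker, revise the loading or shorten the session first.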